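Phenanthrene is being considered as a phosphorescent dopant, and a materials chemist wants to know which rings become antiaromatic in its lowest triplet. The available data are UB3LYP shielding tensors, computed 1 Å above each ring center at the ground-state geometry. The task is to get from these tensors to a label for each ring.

A perpendicular field B induces currents whose field at the probe is −σzzB. Hence NICS(1)zz = −σzz inherits any error in the calculated currents. UB3LYP overstates the antiaromatic response of small acene triplets by roughly 10–30 ppm, even with negligible spin contamination, so a modest positive value cannot establish antiaromaticity. The size is uncertain for phenanthrene, so recompute the orbital shielding with CASSCF-GIAO, using all fourteen π electrons in fourteen orbitals. Failing that, add UHF-GIAO at the same geometry and basis. Because it usually errs oppositely, accept shared labels and read modest values straddling zero as probably nonaromatic.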